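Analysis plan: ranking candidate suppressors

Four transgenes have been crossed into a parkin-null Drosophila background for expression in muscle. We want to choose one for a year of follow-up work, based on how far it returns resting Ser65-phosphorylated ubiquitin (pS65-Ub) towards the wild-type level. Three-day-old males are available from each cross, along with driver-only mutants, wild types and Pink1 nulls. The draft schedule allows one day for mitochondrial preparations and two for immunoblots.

The ranking requires a reliable gap between mutant and wild type, so whole-fly lysates will replace the mitochondrial preparations. Crude fractions can erase most of that gap, probably because the swollen, broken mitochondria bearing pS65-Ub end up in discarded material. An ineffective transgene could then appear to give nearly normal levels.

We will bead-beat 5–20 flies straight into 180 µL of cold RIPA buffer with protease and phosphatase inhibitors. After 10 minutes on ice, lysates will be cleared at 21,000 × g for 5 minutes, and the supernatant spun again for 10. We will blot 30 µg per lane, use Pink1 nulls to exclude nonspecific bands, and normalise to total protein.

Suppression will be calculated as (M − T)/(M − W), where M, T and W are the signals from driver-only mutants, transgene-expressing mutants and wild types. Zero means no change and one means full return. Candidates will be ranked across independent crosses only if M clearly exceeds W. The leading candidate must also reduce pS65-Ub staining in flight muscle before follow-up begins.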